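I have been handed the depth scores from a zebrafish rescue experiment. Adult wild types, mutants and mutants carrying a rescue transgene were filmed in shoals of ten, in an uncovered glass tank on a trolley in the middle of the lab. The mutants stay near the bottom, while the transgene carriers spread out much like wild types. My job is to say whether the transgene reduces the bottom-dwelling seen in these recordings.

Could the carriers only look normal? That worry arises in an enclosed chamber, which can erase a mutant's bottom-dwelling while leaving wild types unchanged. But this tank stood open to the room, and mutants without the transgene stayed low in it. There was no enclosure to hide the behaviour I am asking about, so the usual comparison will do. I will average the proportion of fish in each third per shoal, estimate carriers minus mutants with shoals as replicates, and report the reduction and its confidence interval for this open tank.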